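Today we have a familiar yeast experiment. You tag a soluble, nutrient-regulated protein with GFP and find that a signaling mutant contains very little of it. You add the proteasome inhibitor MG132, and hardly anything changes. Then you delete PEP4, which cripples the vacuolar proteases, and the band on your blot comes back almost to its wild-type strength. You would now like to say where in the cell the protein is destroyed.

The vacuole is tempting, but your protein may never go there. Disabling vacuolar proteolysis might alter nutrient signaling and switch off the trigger for degradation elsewhere. That explanation is untested, so check three things. Does the rescued protein collect inside stained vacuoles? Does the mutant with Pep4 intact show vacuolar fluorescence and free GFP, near 27 kDa? Does rescue change phosphorylation, judged by mobility with and without phosphatase? Such a change suggests an upstream effect. Claim vacuolar degradation when you see vacuolar accumulation and Pep4-dependent GFP release. Cytoplasmic rescue leaves the site unresolved.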